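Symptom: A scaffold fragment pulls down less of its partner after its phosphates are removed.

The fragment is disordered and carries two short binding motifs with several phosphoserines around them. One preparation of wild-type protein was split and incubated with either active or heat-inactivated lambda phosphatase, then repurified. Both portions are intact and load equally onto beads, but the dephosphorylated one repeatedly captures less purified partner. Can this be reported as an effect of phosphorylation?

Yes. That reading becomes unsafe when phosphates are eliminated by mutation, because an alanine anywhere in the segment a partner holds can weaken binding by itself, even with the motif's anchor intact. Here both samples have the same wild-type sequence, so no substitution could have damaged either motif. Quantify captured partner relative to bait, repeat with independent preparations, and report that phosphorylation of the fragment promotes binding in this assay. You do not need a panel of motif mutants to support that conclusion.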